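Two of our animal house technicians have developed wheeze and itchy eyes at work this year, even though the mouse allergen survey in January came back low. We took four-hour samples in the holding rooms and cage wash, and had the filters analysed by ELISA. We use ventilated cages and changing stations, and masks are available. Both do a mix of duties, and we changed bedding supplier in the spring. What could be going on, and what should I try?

Mouse allergy from brief exposure peaks is my best bet. Four-hour averages can hide a few very dusty minutes, and sensitised people react to very low levels.

Refer both to occupational health now and move them away from exposure meanwhile, because occupational asthma can become permanent. Ask for spirometry, specific IgE or skin prick tests for the species they handle, and peak flows at least four times daily, started promptly and covering days at work and away. Severe breathlessness needs emergency care.

I would investigate in this order:

1. Look for peaks during bedding dumping, filter changes and handling outside the stations. Take personal samples by task, pooling repeats on one filter if needed for the ELISA, and enclose or extract the worst tasks.
2. Check the new bedding, which your survey predates. It may carry more allergen into the air, or bring its own dust or mould. Compare dust levels with the old product and switch back if it is worse.
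3. Test the controls. Smoke test the changing stations, check cage seals and run racks at negative pressure where possible. Require fit-tested FFP3 masks or powered hoods for dirty tasks.
4. If allergy tests are negative, consider disinfectants, cage wash chemicals and latex.

A diary of tasks and symptoms is the quickest way to separate these. Ask the other staff too, since early nose and eye symptoms often go unreported.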